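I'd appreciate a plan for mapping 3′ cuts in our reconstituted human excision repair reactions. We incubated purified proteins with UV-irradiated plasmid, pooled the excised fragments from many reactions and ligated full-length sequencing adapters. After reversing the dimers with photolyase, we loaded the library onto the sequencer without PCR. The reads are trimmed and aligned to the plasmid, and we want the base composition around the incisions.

Use the read ends directly. They can mislead in amplified XR-seq libraries, where KAPA HiFi may copy unligated fragments by priming on adapter-like insert bases. Trimming those bases then moves the apparent cut toward the lesion and produces a false downstream motif. Your library went through no PCR, so that route is absent and no flank filter is needed.

Assign each incision just after the read's final base, respecting strand. Tabulate the surrounding plasmid bases, and compare them with background positions at similar distances from the plasmid's dipyrimidines.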